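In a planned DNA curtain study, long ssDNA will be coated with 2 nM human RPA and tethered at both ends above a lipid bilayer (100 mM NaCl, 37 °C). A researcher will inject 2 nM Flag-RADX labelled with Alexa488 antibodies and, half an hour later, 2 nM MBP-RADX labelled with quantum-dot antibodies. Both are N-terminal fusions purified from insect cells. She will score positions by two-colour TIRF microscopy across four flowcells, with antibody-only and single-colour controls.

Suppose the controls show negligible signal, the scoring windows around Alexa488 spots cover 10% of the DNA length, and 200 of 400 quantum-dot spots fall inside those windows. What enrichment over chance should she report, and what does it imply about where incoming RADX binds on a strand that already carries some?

She should report a fivefold enrichment over chance, implying that incoming RADX preferentially binds at or near sites already occupied by RADX.

Random placement would put 10% of the 400 quantum-dot spots, or 40, inside the windows. She observes 200, and 200/40 is 5. The standard deviation of the chance count is about 6, so sampling noise cannot explain the excess, and the controls argue against antibody sticking or bleed-through.

Could the bulky MBP tag make the second protein behave differently? It might shift affinity and hence the number of spots, but the calculation uses only the positions of molecules that did bind, so the two fusions need not bind equally well. To create the enrichment, MBP would have to steer its partner towards Flag-RADX, and it is a monomeric tag with no expected affinity for Flag or RADX.

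The result therefore supports RADX accumulating in clusters on RPA-coated ssDNA, at the resolution of light microscopy, with half of the new spots falling on a tenth of the strand.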